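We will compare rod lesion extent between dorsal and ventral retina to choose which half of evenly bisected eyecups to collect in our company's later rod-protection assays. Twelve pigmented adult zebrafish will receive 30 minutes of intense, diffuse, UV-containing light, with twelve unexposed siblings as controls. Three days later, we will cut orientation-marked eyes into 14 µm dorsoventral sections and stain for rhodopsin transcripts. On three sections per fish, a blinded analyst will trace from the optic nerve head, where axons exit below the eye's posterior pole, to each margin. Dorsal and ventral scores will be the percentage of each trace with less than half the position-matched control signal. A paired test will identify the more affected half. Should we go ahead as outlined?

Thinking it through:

Intense UV-containing light can injure cones as well as rods, but rhodopsin staining keeps your score focused on rods. Transcript levels also fall in stressed, surviving cells, so the signal reflects injury as well as death. That applies on both sides of the eye and is acceptable for mapping lesion extent. Natural differences in rod density could mimic regional damage too, but your position-matched controls account for those.

The optic nerve head is more troublesome, because your starting landmark also determines which tissue counts as dorsal. Since it lies below the posterior pole, the dorsal trace is longer and contains the pole itself, along with a strip that belongs to the ventral half of an evenly bisected eyecup. Light lesions in zebrafish tend to be strongest centrally and spare the margins, and diffuse illumination outside the eye does not guarantee uniform damage within it. Your dorsal score therefore risks inheriting most of a central lesion.

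Imagine a section measuring 100 units from the ventral to the dorsal margin, with the pole at 50 and the nerve head at 40. A perfectly symmetric lesion running from 30 to 70 occupies 10 of the 40 ventral units, or 25%, and 30 of the 60 dorsal units, or 50%. You would report twice as much dorsal damage, although each collected half would be 40% lesioned. Using percentages does not remove that bias. Nor do blinding and pairing, since every fish shares the offset, and its consistency could make the result highly significant. A true dorsal excess may exist, but these scores could not distinguish it from geometry.

I am confident that the boundary needs changing before you proceed, although the size of the bias depends on the actual offset and lesion. Keep the exposure and staining, trace each section from margin to margin, and divide it at the midpoint corresponding to your eyecup cut. Then run the paired test on those two halves.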